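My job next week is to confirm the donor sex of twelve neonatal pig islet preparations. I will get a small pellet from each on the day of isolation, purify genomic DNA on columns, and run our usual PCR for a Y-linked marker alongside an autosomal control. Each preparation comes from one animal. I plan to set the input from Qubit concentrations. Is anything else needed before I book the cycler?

A rushed call could label a failed reaction as female, since both lack the Y product. The autosomal control covers that, so I will require it to amplify before scoring any sample as female.

Do fresh piglet islets call for anything more? They would if I were measuring transcripts. Their RNA is usually badly degraded on days 0 and 1, and Qubit RNA IQ can look acceptable regardless. For RT-qPCR I would want electrophoresis first, and might have to start from day 3.

But my template is genomic DNA. An RNA integrity number would describe a molecule I am not amplifying, and I am using the Qubit only to find how much DNA to add. Leftover acinar cells are harmless here too, because they come from the same animal and carry the same sex chromosomes. Waiting for them to disappear would not change the answer.

I will extract the fresh pellets, quantify the DNA and run the usual PCR with known male, known female and no-template controls.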